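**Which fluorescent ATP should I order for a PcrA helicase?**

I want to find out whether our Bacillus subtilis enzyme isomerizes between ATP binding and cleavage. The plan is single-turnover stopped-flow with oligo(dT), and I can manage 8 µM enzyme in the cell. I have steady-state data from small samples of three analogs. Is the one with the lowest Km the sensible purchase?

**Best answer:** Buy the diphosphates first, and let their affinities decide. Km does not tell you whether the product stays bound. If it falls off, the lost fluorescence can flatten or even invert your isomerization signal, because fast cleavage and release follow at the isomerization's pace.

For each diphosphate, plot the observed rate of binding to helicase-DNA against concentration. The slope is kon, the intercept is koff, and Kd is koff/kon. Confirm koff by competition with plain ADP. Your retained fraction is approximately 8/(8 + Kd), with Kd in µM, so 1 µM leaves about 90% bound and 30 µM about 20%.

Choose the tightest product whose triphosphate is hydrolyzed and binds several times faster than the subsequent step. Run 1.5 µM against your full 8 µM with saturating oligo(dT), and see whether diphosphate alone finishes at the same level.

Even if quench-flow and phosphate biosensor rates match your slow phase, the order remains open. Look for that phase with same-label ATPγS, after ruling out appreciable hydrolysis. If it persists, plateaus in rate with enzyme, and survives isomer purification, you have good support for isomerization before cleavage.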